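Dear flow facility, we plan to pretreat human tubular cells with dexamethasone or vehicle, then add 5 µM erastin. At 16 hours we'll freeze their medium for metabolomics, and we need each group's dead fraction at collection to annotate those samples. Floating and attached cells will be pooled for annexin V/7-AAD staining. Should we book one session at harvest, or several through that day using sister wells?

Losing detached cells would be the usual concern, but your pooling covers that. A single look at an unfolding response also makes us pause, since differences can vanish or flip with time. In worm embryos, a replication enzyme that assembles but stays inactive can be gone by mitosis, as though it had never assembled.

Your groups may well swap places. Dexamethasone can increase erastin killing at 16 hours and decrease it at 24, probably as ferritin's restriction of iron overtakes glutathione loss. That misleads only when one time is made to represent others, though. Nothing that happens afterwards can change how many cells were dead when you collected the medium.

Book the single session. Stain cells from the very wells that supply the medium, count double-negative cells as viable, and report the remainder as the dead or dying fraction at 16 hours.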